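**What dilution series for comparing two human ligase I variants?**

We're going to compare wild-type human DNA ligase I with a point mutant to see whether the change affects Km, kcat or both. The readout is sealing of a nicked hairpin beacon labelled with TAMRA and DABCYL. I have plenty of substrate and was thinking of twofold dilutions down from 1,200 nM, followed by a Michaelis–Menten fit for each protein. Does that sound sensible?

Pilot both proteins at 100, 225, 300, 600 and 1,200 nM before choosing the series. From roughly 300 nM, beacon assays can show lags and falling rates that look like substrate inhibition although a gel shows none. That isn't established for your enzymes, but affected points would pull down both of the constants you want to compare.

Read every 5 seconds, and include no-enzyme dilutions of nicked and sealed beacon. Using their linear portions, your rate is the initial fluorescence slope divided by (sealed signal per nM − nicked signal per nM).

If you get straight standards, prompt starts and no downturn, your twofold series is fine. If not, run quencher-free substrate on a urea gel and calculate early product as fraction ligated times substrate concentration. Entertain inhibition only if that falls too. If it holds up, try fitting just the concentrations below the trouble, and move to gel time courses if either Km nears that limit.

If a pilot is out of reach, assay both proteins at about 10–225 nM, leave out lagging concentrations, and compare apparent constants from plain Michaelis–Menten fits.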